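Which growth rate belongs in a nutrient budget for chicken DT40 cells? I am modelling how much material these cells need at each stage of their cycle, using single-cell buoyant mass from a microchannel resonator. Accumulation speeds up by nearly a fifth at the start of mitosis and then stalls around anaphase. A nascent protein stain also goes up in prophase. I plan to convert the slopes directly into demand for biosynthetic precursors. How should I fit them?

Before converting anything, test whether that acceleration survives when the cells cannot swell. Animal cells gain roughly 10–20% in volume after mitotic entry. The water barely registers, but accompanying solutes do. A cell doubling in nine hours adds only about 2% in 15 minutes, so another 0.3% inflates its rate by about 15%. Your stain doesn't settle this, because translation can rise without causing the extra mass gain.

1. Weigh cells roughly every minute in vehicle or EIPA, a sodium–proton exchange inhibitor. Try 10 µM, added one to four hours before mitosis and kept present.
2. Adjust the dose until volume or density readings show suppressed swelling with normal G2 growth. If you detect entry through swelling, verify the timing another way.
3. Fit the final 30 minutes of G2 and the first 15 of mitosis, dividing each slope by its window's mean mass. Use sliding 4–10 minute fits to make sure you stop before the slowdown approaching metaphase.
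4. Compute each cell's mitotic-to-G2 ratio. Mean vehicle ratio minus mean EIPA ratio estimates the swelling-associated share.
5. Give ten-minute O-propargyl-puromycin pulses with and without EIPA. Identify prophase cells as positive for both phospho-histone H3 and cyclin A, and normalise to G2 cells in the same sample. Don't enrich by mitotic arrest, which suppresses growth.

If the excess disappears and translation holds, budget from the inhibited rate and report translation separately. If translation falls too, the contributions remain unresolved. If the excess survives verified inhibition, extra biosynthesis is more plausible. The anaphase stall should remain, since swelling doesn't explain it.

Support for this approach is limited to one inhibitor in one mouse line, and ion uptake is only a proposed mechanism. EIPA also alters intracellular pH and macropinocytosis, and secretion goes uncorrected. Some cells show no rise at all, so measure your own stock and never subtract a fixed percentage.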